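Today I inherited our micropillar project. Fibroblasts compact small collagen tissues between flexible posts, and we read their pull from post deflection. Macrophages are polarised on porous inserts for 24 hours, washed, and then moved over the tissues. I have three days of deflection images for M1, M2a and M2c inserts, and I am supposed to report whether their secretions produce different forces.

What do these tissues actually receive? The inserts arrive after the wash, so the first day's output never reaches them. That is when M1 cells release most of their TNF-α, IL-1β and IL-18. Overlapping force curves could therefore reflect our transfer schedule. Polarising directly over the tissues would expose the fibroblasts to LPS/IFN-γ, which has effects of its own.

I'll keep the liquid from before the wash in three independent runs and compare its cytokine profile with the following day's. If the distinguishing factors fade, I'll prepare a recombinant blend at each subset's first-day levels, with no polarising agents.

The essential control is blend plus agents, with the agents preincubated for a day without cells. It should bend the posts about as much as the saved liquid does. I'll run plain medium and agents alone beside it, all at one serum level. If the control matches, I'll compare forces under the blends alone.

I can't assume this carries over to posts without that check, and blends won't capture two-way signalling.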